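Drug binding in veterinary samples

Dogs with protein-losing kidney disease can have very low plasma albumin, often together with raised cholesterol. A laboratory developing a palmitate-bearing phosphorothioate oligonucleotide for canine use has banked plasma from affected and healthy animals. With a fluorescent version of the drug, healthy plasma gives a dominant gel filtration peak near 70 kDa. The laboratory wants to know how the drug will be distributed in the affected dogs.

The customary approach calls that peak albumin and reassigns the drug to lipoproteins as albumin falls. Its flaw is that it overlooks proteins that bind the oligonucleotide itself. Histidine-rich glycoprotein (HRG) is far scarcer than albumin but can bind much more tightly, and the two elute together. The peak may thus persist while its composition changes.

Instead, obtain Kd values for the drug and its unconjugated counterpart with canine albumin, HRG, transferrin, HDL and LDL. Measure each component in the affected plasma, keeping the residual albumin in the calculation. Do not assume that other proteins have risen, since the kidneys may be losing them too. Compute w = C/Kd from molar site concentrations, take w/(1 + Σw) as each share, and total the shares within each size range. Predict a shift only if the lipoprotein weights rival all the albumin-sized carriers combined.

HRG is a tentative candidate drawn from limited mouse work. Check the canine profile in whole plasma, with free and unconjugated probe controls, at both trace and therapeutic levels, since scarce sites can saturate. Assign carriers by depletion and add-back.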